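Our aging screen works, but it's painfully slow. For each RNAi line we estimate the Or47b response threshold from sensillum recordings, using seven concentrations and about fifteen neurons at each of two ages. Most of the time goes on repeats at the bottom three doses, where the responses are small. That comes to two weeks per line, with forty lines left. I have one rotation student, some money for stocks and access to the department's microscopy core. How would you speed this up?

I'd stop measuring thresholds for every line. You're spending most of your time where a few extra spikes are hardest to distinguish from Or47b's spontaneous firing, and a sensitivity shift should also show on the steep part of the curve.

- Choose two doses from your existing data, one near half-maximal and one near the top. Reanalyze your finished lines using only those doses and eight neurons, and see whether you'd have made the same calls. That afternoon's work will also reveal any phenotypes confined to low doses, in which case keep one.

- Screen only the age where you expect the phenotype. Add the other age for hits, to separate altered aging from a general defect.

- Record about eight neurons from at least four flies, since neurons from one fly aren't independent. That makes 16 measurements per line instead of 210 plus repeats. Mounting and finding sensilla won't shrink as much, so budget about two days per line.

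- Set up crosses weekly so aged flies are always ready, and share interleaved controls within each batch. Match sex, mating status and housing, which can affect Or47b responses.

- Use a lenient cutoff, then run full curves at both ages on the best five or so.

That should mean about four months of screening and two or three of follow-up, rather than eighteen. Give the student the crosses, aging and blinded spike counting, because learning trichoid recordings could take much of the rotation. Spend the money on independent RNAi lines for the hits.

If you need the low doses and the core has a two-photon, try GCaMP imaging of the VA1v terminals. Measuring the glomerulus as one region pools dozens of axons per trial, so it can resolve responses lost in one neuron's spontaneous firing. The gain is uncertain for Or47b, so first test your bottom three doses against solvent in controls and a known hit. Confirm imaging hits with spike curves, because age or RNAi could change terminal calcium independently of spiking, creating false hits or hiding real ones.

Antennal GCaMP imaging also samples many neurons at once and is worth trying if getting stable recordings remains the bottleneck, but likewise requires stock building and validation. If you expect very few hits, first ranking the lines by expression in published Or47b neuron transcriptomes is a cheaper way to reach them sooner.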